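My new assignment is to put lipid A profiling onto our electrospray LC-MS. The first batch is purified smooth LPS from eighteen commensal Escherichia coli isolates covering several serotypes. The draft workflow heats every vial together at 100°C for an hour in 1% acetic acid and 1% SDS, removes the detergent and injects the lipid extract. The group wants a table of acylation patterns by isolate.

Changing the detector does nothing for LPS that never gets cleaved. It will be left behind during extraction, and the chromatogram will describe only the released portion. Identical heating therefore does not guarantee comparable samples. A stubborn isolate can require about quadruple the reagents and time, although little is known about why, and serotype cannot tell me which one will.

I am setting aside two days and some spare LPS for this plan:

1. I will digest a little of everything, including a proven cleaver, and run silver-stained gels with matched undigested lanes and 1:10 dilutions of them. A leftover ladder below the diluted lane's intensity indicates approximately 90% cleavage or better.
2. Where ladders survive, I will try acid and SDS at 2% each, then 4%, checking every hour up to four. Each isolate gets the least treatment that works.
3. For those isolates, separately purified LPS will go through 1 M acetic acid at 100°C for 1.5 to 4 hours, to see whether the profiles agree.
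4. Both routes could strip acyl chains, so I will compare the proven cleaver under mild and strong conditions.

My table will list each isolate's hydrolysis conditions.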